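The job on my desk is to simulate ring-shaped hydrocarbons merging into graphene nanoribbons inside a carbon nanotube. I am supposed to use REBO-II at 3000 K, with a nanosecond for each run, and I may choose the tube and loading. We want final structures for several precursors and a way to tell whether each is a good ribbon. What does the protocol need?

Running the potential as supplied won't finish the job, because attached hydrogen stops the rings from fusing completely. Experience says that turning up the temperature destabilizes the tube. I could make the C–H bonds much weaker, but that is the main mistake to avoid. Good ribbons form in a narrow window, and just beyond it the carbon can clump or seal into cages. A shortage of hydrogen on the edges might be responsible, though that isn't settled.

I will change one number, the attractive C–H exponent β, from 1.4344 to 1.54 Å⁻¹. This takes an isolated bond from around 4.5 to 3.8 eV. The windows fall within roughly 1.50–1.56 and depend on the precursor, so I will check each precursor separately.

Next I will build the system for which this value is established with five-membered, six-membered and fused rings. That means a periodic (18,0) tube 3 nm long, about 33 guest carbons per nanometer, and an added Lennard-Jones interaction to keep them off the wall. All hydrogen stays in for the full nanosecond.

Afterward I will count guest hexagons, fit a plane through the guest atoms and average their distances from it. Cages have hexagons as well, so a product must do well on both measures. Since β was tuned to a known product, I won't read real rates, mechanisms or product preferences into the results.

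Should we change conditions, I will try 1.4344, 1.54 and 1.60 on the same three packings and keep the lowest that reliably makes flat ribbons. Failing that, I will search in 0.01 increments between fragments and clumped or curled carbon. If everything stalls, I will try higher values only after a hydrogen-free run fuses.

For now, every precursor starts at 1.54. Clumping or curling sends me down by 0.01, and persistent hydrogen-rich fragments send me up by 0.01.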